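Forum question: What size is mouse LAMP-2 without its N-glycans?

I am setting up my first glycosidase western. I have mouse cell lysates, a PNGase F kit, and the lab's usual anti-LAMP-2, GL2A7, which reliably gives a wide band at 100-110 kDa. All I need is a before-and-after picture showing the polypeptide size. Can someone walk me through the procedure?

Best answer: First obtain an antibody validated on deglycosylated LAMP-2, because GL2A7 will probably give you a blank "after" lane. Try one directed at the cytoplasmic tail, which has no glycans, and check its isoform specificity.

A band can only show a shift if the antibody still binds. GL2A7 may need a glycan, or may be affected when the enzyme turns glycosylated asparagine into aspartate. The mechanism is untested and experience varies between labs, so include GL2A7 on a duplicate blot to see what it does in your hands.

1. Multiply the mature chain's length by 0.11 kDa per residue. About 390 residues gives 43 kDa. Allowing for O-glycans, look around 40-50 kDa.
2. Denature the lysate as your kit directs, cool it, and add the reaction buffer and the detergent that counteracts SDS.
3. Split it equally. Give one tube PNGase F and the other buffer, then incubate them together.
4. Run the pair in adjacent lanes, with one set for each antibody, and transfer.
5. Probe with both LAMP-2 antibodies. Also probe for a control glycoprotein with a clone that works after digestion, such as C54H11 for LAMP-1 or EPR21151 for CD63.
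6. Read the controls first. If GL2A7 gives a normal mock band and nothing in the digest, while the control is strong and shifted, suspect lost recognition. A product detected by the tail antibody confirms it. If the mock is blank too, investigate handling or proteolysis.
7. Measure the size with the validated antibody. A vanished band provides no mass and does not prove that digestion finished.

If you cannot get another antibody, Endo H may let you compare glycan maturation with GL2A7. It leaves complex glycans attached, though, so it will not give you the mature protein's core size.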